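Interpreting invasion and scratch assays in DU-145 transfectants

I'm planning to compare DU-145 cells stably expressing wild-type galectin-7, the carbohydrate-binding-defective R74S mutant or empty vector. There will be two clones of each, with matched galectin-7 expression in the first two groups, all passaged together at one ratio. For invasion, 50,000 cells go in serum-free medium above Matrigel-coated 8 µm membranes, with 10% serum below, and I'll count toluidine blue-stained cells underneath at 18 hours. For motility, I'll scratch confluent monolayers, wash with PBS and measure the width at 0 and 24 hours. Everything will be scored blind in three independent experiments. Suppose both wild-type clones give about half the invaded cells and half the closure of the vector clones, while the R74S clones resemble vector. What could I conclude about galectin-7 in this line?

Neither assay blocks division, so slower growth of the wild-type clones could in principle look like reduced movement. However, DU-145 cells double roughly every 30 to 35 hours. Even complete arrest would change cell numbers only about 1.5-fold over 18 hours, short of your twofold invasion difference, and the cells start in serum-free medium. Your clones are also all maintained together at one split ratio, which would be impossible with anything approaching arrest. A growth difference small enough to escape notice during passaging would contribute little in a day, and would not halve scratch closure.

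You could therefore conclude that wild-type galectin-7 reduces both motility and Matrigel invasion of DU-145 cells by about half. Agreement between two clones makes a clonal quirk unlikely, and the reduced motility may well explain the reduced invasion. Because R74S is expressed at the same level yet behaves like vector, the effect depends on an intact carbohydrate-binding site, consistent with galectin-7 restraining movement in this line through its lectin activity.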